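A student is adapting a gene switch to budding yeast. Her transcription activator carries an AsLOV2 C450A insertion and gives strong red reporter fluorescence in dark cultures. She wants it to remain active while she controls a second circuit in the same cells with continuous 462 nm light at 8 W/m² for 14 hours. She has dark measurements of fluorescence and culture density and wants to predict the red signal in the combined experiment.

**Question 1. Should she use the dark measurements as her prediction?**

No. She should plan for the activator to enter its lit state, which means reduced output if it is a dark-active switch. Losing the cysteine prevents the normal flavin adduct and protects against brief handling light. Over hours, however, blue light can still switch the domain, probably through flavin photoreduction. Her dose is irradiance multiplied by time: 8 W/m² × 50,400 s, or about 400 kJ/m². Around 350 kJ/m² delivered overnight is enough for bacterial hybrids. The threshold is unknown and the response in yeast is not established, so she must measure its size herself.

**Question 2. How should she test it?**

She should use cells without the second circuit and compare darkness with the entire 14-hour exposure at her usual growth temperature. Using the full duration matters most, because a short test could falsely reassure her. A dark culture about four degrees warmer will show heat sensitivity, and a probe in the illuminated liquid will reveal lamp heating. Each condition also needs an insert-free activator strain and an activator-free strain.

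She then divides fluorescence by density and calculates fold repression as the dark reference divided by the treated value. A fall toward the activator-free background, with temperature unchanged and the insert-free strain still bright, indicates light switching.

**Question 3. What can she change if the signal falls?**

She can test shorter exposures for a schedule that operates the second circuit while sparing the hybrid, although she cannot assume that pulses are safe. She can also try the helix-stabilizing pair G528A/N538E, which can preferentially weaken the light response. Either solution needs checking in yeast under her final schedule.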